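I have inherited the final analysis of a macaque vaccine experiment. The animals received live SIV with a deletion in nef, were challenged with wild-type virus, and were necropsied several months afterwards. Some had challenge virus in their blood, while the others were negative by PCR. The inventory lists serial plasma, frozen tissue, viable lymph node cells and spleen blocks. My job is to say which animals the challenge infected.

I must test the PCR-negative animals for Nef-specific T cells and Nef protein. A brief or tightly controlled infection could leave no detectable nucleic acid by now, so PCR alone might flatter the vaccine. The protein it lacks gives me an independent marker.

That logic holds only if the vaccine cannot supply my target. I will exclude peptides from any retained Nef fragment and check that the deletion has not repaired itself.

With viable cells set aside, I will finish both strain-specific PCRs on the plasma series, tissue DNA and cell-associated RNA. I will also compare pre- and post-challenge anti-p27 titres. A boost backs up overt infection, but an unchanged titre clears nobody.

Mesenteric node cells will get about 14 hours with Nef 15-mers, overlapping by 11, at 5 µg/ml, plus costimulation and a secretion inhibitor. My panel is CD3, CD4, CD8, IFN-γ, TNF-α and IL-2. For every cytokine combination, I take the stimulated percentage minus the medium-only percentage. My cutoff starts at 0.01% and goes up if counts are low or negative controls cross it. Ideally those controls are unchallenged vaccinees, backed by pre-challenge cells.

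Spleen gets an antibody that sees only wild-type Nef. I will read it blind beside uninfected, vaccine-only and challenge-only sections, watching for diffuse signal with occasional foci. Clean sections will not excuse skipping the T cells, whose memory can last longer than antigen.

My table will keep these outcomes apart. Confirmed challenge viraemia is overt superinfection. Reproducible Nef responses, staining or trace challenge nucleic acid without viraemia mean probable controlled or cleared infection, more convincingly when they agree. Valid negatives everywhere, with no boost, mean no evidence of infection. An otherwise negative record with missing or marginal data is indeterminate.

Little validation exists, so my controls must show how trustworthy a positive is. I cannot infer active replication from traces or sterilising immunity from negatives.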